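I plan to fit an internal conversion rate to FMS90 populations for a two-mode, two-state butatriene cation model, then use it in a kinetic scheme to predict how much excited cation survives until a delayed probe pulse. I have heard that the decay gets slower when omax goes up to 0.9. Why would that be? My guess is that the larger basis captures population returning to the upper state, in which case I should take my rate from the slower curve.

The decay does slow at 0.9 in this model, but the slowdown is an artifact. Fitting that curve would give too small a rate and overpredict survival at your probe delay.

The reason is known and lies in the spawning rules. FMS90 uses omax twice. A new function must overlap its parent by more than omax where it is spawned. After back-propagation, it must overlap the functions already present by less than omax. Your guess assumes that only the second rule exists. At 0.9, the first rule discards useful children, leaving population with fewer ways off the upper state. Going down to 0.1 also slows transfer, because the second rule then discards them.

Here is how I would get your rate.

1. Fix omax at 0.6, which avoids the extra slowdown in this model. Roughly 0.4–0.6 is sensible, although those boundaries are not sharp.
2. Keep poptospawn no higher than 0.01. Above 0.1, population becomes trapped because weakly populated functions cannot spawn, and that would distort the tail of your curve.
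3. Save one set of initial conditions and run it at successively lower csthresh until the populations stop moving, including at your probe delay. Spend most of your effort here. A high coupling threshold slows the decay sharply, and a poor value can shift populations more than omax does.
4. Tally accepted and rejected spawns for each run, noting which test caused each rejection. A run can conserve norm and energy while lacking children it needs, so conservation cannot certify the rate.
5. Fit the curve obtained with omax at 0.6 and the converged csthresh, and carry that rate into your kinetic scheme.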